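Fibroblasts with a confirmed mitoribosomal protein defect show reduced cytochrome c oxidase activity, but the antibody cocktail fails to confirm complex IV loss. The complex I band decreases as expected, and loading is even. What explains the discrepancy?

My best bet is that the cocktail's complex IV band isn't tracking the assembled enzyme, so first check which subunit it detects. The common human version uses MT-CO2, which can stay normal in fibroblasts with a mitoribosomal defect despite real complex IV deficiency. Residual translation may be enough to maintain this long-lived protein, though that is unproven. The usual complex I marker, NDUFB8, is degraded when assembly fails, so it falls as expected. Blot for nuclear-encoded COX4, which can fall when MT-CO2 doesn't, using a separate membrane because it runs near NDUFB8. No subunit is reliable in every line, so if your target is already COX4 or COX5A, blot for MT-CO2 and MT-CO1 individually.

If those also look normal, check the measurement. Saturation easily hides a twofold loss, and one exposure rarely suits all five bands. MT-CO2 also runs close to NDUFB8, while MT-CO1 aggregates on boiling, leaving an unrepresentative band. Use a single antibody on 10 to 20 µg of unboiled lysate, warmed in sample buffer at 37 °C for 15 to 30 minutes. Running 100, 50 and 25% control loads alongside shows in the same experiment whether you could detect the loss.

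If the core subunits really are preserved, they may not be assembled into working enzyme. Run blue native PAGE on mitochondria solubilised in about 1% dodecyl maltoside, probing for MT-CO1 with complex II as the reference. Less mature complex IV, with or without smaller intermediates, would reconcile your results. Quantitative proteomics is a good fallback if native gels aren't available.

Should assembly also look normal, repeat the activity assay with freshly reduced cytochrome c, measuring the initial cyanide-sensitive rate relative to citrate synthase. Use patient and control pellets harvested and stored together, since unequal freezing and thawing can create an apparent deficit. A reproducible loss of activity stands as evidence of complex IV deficiency even with an unchanged band.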